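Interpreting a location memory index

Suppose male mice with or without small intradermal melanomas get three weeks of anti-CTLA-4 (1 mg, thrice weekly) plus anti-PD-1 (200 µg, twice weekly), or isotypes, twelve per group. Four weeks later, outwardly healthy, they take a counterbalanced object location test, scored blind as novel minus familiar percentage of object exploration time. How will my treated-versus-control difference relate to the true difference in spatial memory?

I'm using preference for a moved object to stand in for memory, so I need to ask whether treatment could change that preference by another route. My first thought is that tumours or checkpoint-related inflammation could make mice explore less. But the index divides by each animal's own exploration time. A mouse spending 12 and 8 seconds at the moved and unmoved objects scores +20, as does one spending 24 and 16. Moderately reduced exploration therefore makes the score noisier without systematically shifting it.

To bias the comparison, exploration would have to fall so far that mice barely sampled the layout during training, or gave only a few seconds of test data and were excluded unevenly. I could imagine that with active colitis or a heavy tumour burden. Immune effects can outlast dosing, but in outwardly healthy mice with small tumours, four weeks after treatment, such disengagement seems unlikely. The training and test exploration totals will show whether it happened.

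Could treatment instead make mice avoid novelty, or an exposed position, while remembering normally? Counterbalancing deals with a fixed preference for one position. A change in attraction to novelty itself would survive that control, but the objects and arena are already familiar, and nothing here suggests an aversion strong enough to mimic forgetting.

So I expect the treated-versus-control difference to be a fair reflection of the true difference in spatial memory, in direction and approximate strength, without substantial inflation or masking from activity levels. I would compare treated mice with isotype controls of the same tumour status and read a lower index as poorer location memory, provided the controls prefer the moved object. The effect is in percentage points of preference, rather than a percentage of memory lost.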